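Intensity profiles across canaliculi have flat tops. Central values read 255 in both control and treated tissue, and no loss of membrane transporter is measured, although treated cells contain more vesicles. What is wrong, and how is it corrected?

The images are saturated. An 8-bit image cannot record above 255, so both groups are clipped to the same value, which can hide a real membrane loss. Clipped peaks cannot be recovered.

First check the original files, in case the clipping arose during 8-bit export. If they are unclipped, remeasure those. Otherwise, reimage with lower laser power, gain or exposure, using the range indicator to put the brightest control canaliculi at about 75% of maximum. Keep settings identical for all groups.

Acquire at 12 or 16 bits to preserve dim vesicles, although extra bits alone will not prevent saturation. If vesicles become too faint, take a second, brighter image for them. Then subtract background and repeat the profiles, which should have rounded peaks. If groups still separate poorly in thin confocal sections, try dividing transporter signal at the two ZO-1 peaks by nearby cytoplasmic signal, since the center may sample empty lumen.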